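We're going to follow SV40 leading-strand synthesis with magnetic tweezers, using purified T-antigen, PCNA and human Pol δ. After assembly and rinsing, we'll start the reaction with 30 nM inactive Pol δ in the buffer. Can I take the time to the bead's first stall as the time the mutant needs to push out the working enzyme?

First record rinsed tethers with no added polymerase, then compare them with tethers given 30 nM active or inactive enzyme. Replisomes stall unaided, so a stall alone proves nothing.

Although isolated Pol δ–PCNA leaves DNA in seconds, it remains at these forks for minutes, pauses included, and the mutant enters only once it departs. Expect uninterrupted runs to measure longer with either addition. Follow each trace over time, scoring those runs separately from total travel. Unless the mutant brings stopping forward relative to the rinsed baseline, assign no displacement time.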